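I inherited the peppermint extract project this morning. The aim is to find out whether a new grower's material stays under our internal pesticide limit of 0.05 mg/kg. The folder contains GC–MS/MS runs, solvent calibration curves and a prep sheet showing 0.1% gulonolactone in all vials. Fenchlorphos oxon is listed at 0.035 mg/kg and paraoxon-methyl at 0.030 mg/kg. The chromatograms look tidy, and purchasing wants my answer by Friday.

I should hold this material and remeasure both oxons by standard addition. These particular compounds can come out around half their true value against solvent standards in herbal extracts, so I might really have 0.07 and 0.06 mg/kg. I can't report those numbers, since support for the factor is slim and peppermint could differ.

My instinct says that oxons get enhanced and that gulonolactone everywhere evens things out. But the protectant together with matrix may be the very thing lowering the signal, and tidy peaks wouldn't warn me.

To find out, I need triplicate solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) bracketing 0.05 mg/kg, with and without protectant, all net of unspiked responses. Low C/B would implicate the prep. Low B/A that recovers without gulonolactone would implicate the combination.

Even then I won't simply drop the additive, because profenofos and some pyrethroids may do better with it. I'll choose per analyte, requiring C/A of 70–120% and RSD within 20%, and revalidate everything if the protectant changes. Purchasing gets an answer once an independent spike at the limit passes.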